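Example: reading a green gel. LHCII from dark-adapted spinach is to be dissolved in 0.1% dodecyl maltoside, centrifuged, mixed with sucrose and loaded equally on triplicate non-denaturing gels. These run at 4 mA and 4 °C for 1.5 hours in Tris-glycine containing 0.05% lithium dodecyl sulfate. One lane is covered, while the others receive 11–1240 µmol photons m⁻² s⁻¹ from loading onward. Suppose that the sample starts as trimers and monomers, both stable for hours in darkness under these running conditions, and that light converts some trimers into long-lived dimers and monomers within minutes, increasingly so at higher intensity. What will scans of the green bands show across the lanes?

Chlorophyll stays bound to LHCII on a non-denaturing gel, so each assembly state gives a green band. Trimers run slowest, monomers fastest and dimers in between.

Light acts within minutes of loading, early in the 90-minute run. The products therefore have most of the run in which to separate, and because they are long-lived, they will travel as distinct bands.

Could the detergent or the current itself break trimers into dimers? If so, dimers would also appear in the covered lane, which shares the same buffer, current and running time. But trimers and monomers are stable for hours in darkness under these conditions, longer than the run lasts. Electrophoresis alone therefore cannot account for a dimer band, much less one that grows with illumination.

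With equal loading, material gained by the dimer and monomer bands comes at the expense of the trimer band. Expressing each peak area as a fraction of its lane's total, averaged over the three gels, will show this redistribution.

The covered lane will give two peaks, trimer and monomer, in their starting proportions. Illuminated lanes will show a third, dimer peak between them, weakest and perhaps barely detectable at 11 µmol photons m⁻² s⁻¹. As intensity rises towards 1240, the trimer peak will shrink while the dimer and monomer peaks grow.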